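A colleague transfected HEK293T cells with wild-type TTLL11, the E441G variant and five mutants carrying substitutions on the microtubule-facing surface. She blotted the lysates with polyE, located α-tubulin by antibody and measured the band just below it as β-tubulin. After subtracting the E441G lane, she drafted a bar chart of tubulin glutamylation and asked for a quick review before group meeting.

The telling detail is that β was assigned by position alone. In these cells, the first polyE band under α can be an unidentified TTLL11 substrate, with β farther down. It stays glutamylated when microtubule binding is disrupted, which is precisely the defect her substitutions might cause. Her chart could therefore show impaired mutants as active. E441G does not generate this signal, so subtracting it offers no protection.

She should probe the membrane for β-tubulin and overlay the images. Unless three distinct boxes fit around α, the intervening band and β, she needs a longer run or lighter load on a tubulin-resolving gel. The repeat should include empty vector and I594W, which ought to lose tubulin signal while preserving the intervening band. That check matters because the pattern has only qualitative support from overexpression blots.

Using unsaturated lanes with similar TTLL11 levels, she should normalise true β polyE to total tubulin, subtract the empty-vector value and divide by the corrected wild-type value. The intervening band belongs in a separate panel.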